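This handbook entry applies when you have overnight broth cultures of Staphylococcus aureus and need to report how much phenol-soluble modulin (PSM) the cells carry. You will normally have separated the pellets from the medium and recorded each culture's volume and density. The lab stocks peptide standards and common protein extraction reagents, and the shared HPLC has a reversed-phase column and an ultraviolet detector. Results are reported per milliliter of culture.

Most people would lyse the pellet to get everything out. However, lysostaphin followed by CHAPS recovers less PSM than a CHAPS wash of unbroken cells, possibly because liberated proteins or lipids bind the peptides. Supporting evidence is narrow, so gauge the shortfall on a split pellet of your strain.

1. Keep the cells from 5 ml of culture intact, since this choice protects recovery. Assay the medium separately, because it usually holds most of the PSM.
2. Vortex the cells in 300 µl of 6 M guanidine hydrochloride for 10 minutes. It removes surface peptide well and does little harm to columns.
3. Centrifuge for 5 minutes at about 20,000g to remove the cells.
4. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and spin away insoluble material.
5. Dry 800 µl, redissolve in 300 µl of water, clarify, and inject 100 µl. Divide the calibrated mass by 1.33 ml, the culture volume this injection represents.
6. Report "extractable surface PSM". Never label a cleared lysate "total", because it can miss peptide that washing recovers.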